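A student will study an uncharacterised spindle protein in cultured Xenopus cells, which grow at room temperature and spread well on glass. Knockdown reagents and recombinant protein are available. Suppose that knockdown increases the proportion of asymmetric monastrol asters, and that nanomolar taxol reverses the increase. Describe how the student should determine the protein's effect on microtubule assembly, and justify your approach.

Model answer. The starting observation is several steps removed from the activity of interest. Such an observation can flag a regulator without showing which way it acts, because losing an accelerator and losing a brake may converge on one outcome.

The conventional reading here is that the protein restrains growth. In HeLa cells, however, taxol-rescued asymmetry can also follow depletion of an assembly promoter, so this reading might invert the truth. The cause is unknown and findings are mixed among laboratories. Whether frog cells behave likewise has to be tested.

The student should report involvement in spindle microtubule dynamics and establish direction separately. Control and depleted cells should be chilled until their spindles disassemble, returned to their normal growth temperature, and fixed at intervals from time zero. Slower recovery of prometaphase spindle volume would suggest support for assembly. Purified protein should be tested for promotion at a tubulin concentration where controls do not polymerise, and for inhibition at one where they do, with microscopy to confirm filaments. A role is assigned when both approaches agree, even against the conventional reading.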